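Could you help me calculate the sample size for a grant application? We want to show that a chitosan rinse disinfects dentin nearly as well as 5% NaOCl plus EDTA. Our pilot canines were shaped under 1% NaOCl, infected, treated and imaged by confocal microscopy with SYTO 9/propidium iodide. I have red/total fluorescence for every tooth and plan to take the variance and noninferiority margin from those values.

Repeat the pilot before calculating anything. Dentin eroded by NaOCl, especially alongside EDTA, can fluoresce red without bacteria, most strongly beside the canal. Your shaping step exposed both arms, and your comparator got a second dose, so its apparent advantage and your variance may both be distorted.

Shape under saline and open the tubules with EDTA alone. Since only one group has described this artifact, check its size in uninfected canines given each treatment and identical imaging. Base the calculation on signal you can attribute to bacteria, or otherwise on culture counts.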